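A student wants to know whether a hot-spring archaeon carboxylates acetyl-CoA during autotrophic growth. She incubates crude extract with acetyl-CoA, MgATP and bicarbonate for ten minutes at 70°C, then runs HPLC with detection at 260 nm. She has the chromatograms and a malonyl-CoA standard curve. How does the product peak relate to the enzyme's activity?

The thioester P forms at rate v, but hot extract can hydrolyze it with rate constant k. Thus dP/dt = v − kP, giving P = (v/k)(1 − exp(−kt)). When hydrolysis is fast, P plateaus at v/k, possibly below detection.

Without any downstream metabolism, the remainder, vt − P, accumulates as free malonate, which is invisible at 260 nm. She should therefore look first for malonate. She can supply [¹³C]bicarbonate, dry stopped samples without hot acid, silylate them, and run GC-MS. After natural-isotope correction, labeled malonate that rises with time and requires ATP and acetyl-CoA is qualitative evidence of carboxylation.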